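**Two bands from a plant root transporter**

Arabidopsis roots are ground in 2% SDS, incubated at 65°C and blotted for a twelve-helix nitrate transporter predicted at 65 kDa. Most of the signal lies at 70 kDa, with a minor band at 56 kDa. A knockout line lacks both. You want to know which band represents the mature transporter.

**Possible cause:** SDS extraction with heating, even at 65°C, can convert most of a multipass protein into a discrete aggregate resembling a glycoform. The monomer, even if glycosylated, can run below prediction.

**Action:** Before assigning bands, extract root membranes overnight at 4°C in buffered saline with 1% dodecyl maltoside and protease inhibitors. Centrifuge, then leave the supernatant in reducing SDS sample buffer overnight at room temperature. Run it beside the heated lysate. An upper band that gains at the lower band's expense under harsh treatment is probably aggregate. An unchanged one may be a real modified form.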